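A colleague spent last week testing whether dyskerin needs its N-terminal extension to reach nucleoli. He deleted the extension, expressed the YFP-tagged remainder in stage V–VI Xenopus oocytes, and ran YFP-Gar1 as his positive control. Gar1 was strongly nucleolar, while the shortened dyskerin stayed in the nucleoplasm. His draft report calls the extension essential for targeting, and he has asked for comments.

The conclusion does not follow, because full-length dyskerin would probably look the same. Unlike Gar1, it can fail to join an oocyte's ready-made nucleoli, plausibly because resident copies rarely release their sites. Support for this is limited, so he should check the full-length fusion himself.

He should move the comparison to embryos, where dyskerin does accumulate. He can inject 100–500 pg per fertilized egg and measure background-corrected nucleolar-to-nucleoplasmic ratios after gastrulation. The extension is implicated only if the complete protein is enriched there and the deletion is less so.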